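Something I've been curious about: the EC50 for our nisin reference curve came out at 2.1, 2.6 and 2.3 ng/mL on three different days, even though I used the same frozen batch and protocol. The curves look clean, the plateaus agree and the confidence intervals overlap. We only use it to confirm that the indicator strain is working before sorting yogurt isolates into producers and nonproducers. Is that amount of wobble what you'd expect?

Yes, that's normal, and quite good for a bioassay. Your values average 2.3 ng/mL with a coefficient of variation of about 11%, and day-to-day variation of 20 to 30% is common. Small differences in inoculum, growth phase and pipetting easily account for it, as does nisin's tendency to stick to plastic.

With clean curves, matching plateaus and overlapping confidence intervals, your indicator strain is working, and a shift this small won't matter for sorting producers from nonproducers. Keep logging the EC50, and only investigate if it moves more than about twofold or drifts steadily in one direction, in which case try a fresh nisin aliquot first. Go ahead and screen your isolates.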